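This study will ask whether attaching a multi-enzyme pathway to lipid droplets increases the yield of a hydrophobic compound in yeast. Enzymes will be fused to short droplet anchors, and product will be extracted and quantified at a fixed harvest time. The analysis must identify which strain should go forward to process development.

The primary comparison will be each combination against the best single fusion. Comparison with the parent alone is inadequate, because a severalfold improvement can still be less than half of what one anchor delivers. That penalty is known for prodeoxyviolacein in Saccharomyces cerevisiae with enlarged droplets and Erg1- and Tgl1-derived anchors. Laboratories obtain differing results, so it will be checked for this pathway.

The first construct will anchor only the enzyme with the most hydrophobic substrate, ordinarily the last. Other enzymes will be screened individually, since anchoring may help or harm them. Enzymes will face inward for hydrophobic substrates and toward the cytosol for soluble ones. Microscopy will confirm location, and proteinase K protection will assess orientation.

Parent, leading single fusion and combinations will then be cultured concurrently in triplicate, with equal gene copies and matching promoters. Each combination's yield will be reported relative to that fusion, and any shortfall will prompt a blot of the key enzyme in both strains. The single fusion will advance unless a combination outperforms it.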